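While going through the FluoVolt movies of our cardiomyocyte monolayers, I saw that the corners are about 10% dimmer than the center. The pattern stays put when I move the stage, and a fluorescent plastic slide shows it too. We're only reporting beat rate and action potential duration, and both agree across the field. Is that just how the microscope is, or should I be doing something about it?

That's just how the microscope is, and you don't need to do anything about it. A pattern that stays put when the stage moves and also appears on a plastic slide comes from uneven illumination and vignetting in the optics. A 10% falloff at the corners is quite normal for a widefield system, especially with a large camera sensor.

It doesn't affect your measurements because beat rate and action potential duration depend on timing. Shading multiplies the whole trace at each location by a constant, so the upstroke and the point of 50% or 90% repolarization fall at the same times. The corners may be slightly noisier, but your agreement across the field shows that this isn't causing trouble.

You'd only need flat-field correction if you later wanted to compare raw brightness between regions or stitch images together. For what you're reporting, keep using the whole field and analyze the movies as they are.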